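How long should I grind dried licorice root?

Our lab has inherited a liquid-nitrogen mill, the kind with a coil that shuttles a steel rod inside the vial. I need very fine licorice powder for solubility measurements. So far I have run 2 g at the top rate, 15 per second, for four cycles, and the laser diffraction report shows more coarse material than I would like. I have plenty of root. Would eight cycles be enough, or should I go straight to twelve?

**Best answer**

Try turning the rate down before you add any cycles. With a magnetically driven rod, size can fall as the rate rises and then climb again. Full speed can leave the powder about twice as coarse as a middle setting, and extra cycles may never close that gap. The field may be reversing before the rod completes its travel, and long runs may clump the fines, although neither explanation has been tested.

1. Make a reference powder from your usual 2 g at 10 per second. Precool for 5 minutes, then run four 3-minute cycles with 1 minute of cooling between them.
2. Repeat with fresh loads at 8, 12 and 15. This is the step that matters most. Keep the spacing tight around the winner, since being two units off can add roughly half to the diameter.
3. Rank the powders by the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Also look at D90, the diameter below which 90% of the volume lies, because it tracks your coarse material.
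4. At the winning rate, try four cycles of 1, 2, 3, 4 and 5 minutes each. Keep the shortest program beyond which size stops improving.
5. Mill new loads at that rate and its neighbors to see whether the order holds.

If you cannot get instrument time for this, four 4-minute cycles at 10 per second is a reasonable guess. These settings rest on one material in one mill, so trust your own comparison over them. Redo it whenever the material, load or vial changes, and don't carry the numbers over to a ball or rotor mill.

You may hear that roasting at 180 °C for 15 minutes gives finer powder. It can, but it also alters composition and solubility, so skip it for your measurements.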